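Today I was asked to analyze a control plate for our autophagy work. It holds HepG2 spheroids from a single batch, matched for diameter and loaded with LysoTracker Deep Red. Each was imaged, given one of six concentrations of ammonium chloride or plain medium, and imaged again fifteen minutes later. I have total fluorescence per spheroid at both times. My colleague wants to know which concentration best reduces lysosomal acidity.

My first question is whether the amount of living tissue could have changed. After days of drug treatment, total Deep Red largely follows viable tissue, so a decline usually means less growth or more death. These images are only fifteen minutes apart, which leaves no time for growth differences or appreciable cell loss from this routine treatment.

I can therefore read dimming as reduced acidity, as usual. I will subtract background, divide each second reading by its first, normalize to the medium controls, and choose the lowest concentration that reaches the bottom plateau.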